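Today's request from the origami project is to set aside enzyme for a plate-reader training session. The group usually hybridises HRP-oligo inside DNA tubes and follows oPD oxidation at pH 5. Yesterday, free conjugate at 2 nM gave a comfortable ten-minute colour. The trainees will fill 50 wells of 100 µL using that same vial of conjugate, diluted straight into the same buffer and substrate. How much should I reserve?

Dosing would need rethinking if the HRP sat inside origami counted by DNA absorbance. Tubes can deliver around a fifth of the free rate with oPD, and less with TMB, while well-filled closed cages can accelerate HRP under other conditions. With such mixed evidence, any construct needs its own comparison against free conjugate.

These wells, though, contain no origami, and yesterday's concentration applies directly. I need 2 × 100 × 50 / 1000 = 10 pmol, plus pipetting spare. I'll reserve 12 pmol and check the first well's colour as usual.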